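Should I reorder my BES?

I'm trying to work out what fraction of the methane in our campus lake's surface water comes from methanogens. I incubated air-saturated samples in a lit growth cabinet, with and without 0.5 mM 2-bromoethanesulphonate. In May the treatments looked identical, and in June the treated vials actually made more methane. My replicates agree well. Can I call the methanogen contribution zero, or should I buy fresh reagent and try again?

**Best answer:** Your reagent may be fine, but you can't call it zero. BES sometimes boosts methane production in lit, oxygenated lake water, even many times over. Photosynthetic bacteria are suspected, though the evidence is only correlational.

Your control rate minus your BES rate equals eM − S, where eM is the methanogenesis you blocked and S is the extra net production you provoked. In June, S evidently won. In May, both might have been negligible, or they might have cancelled. Fresh reagent and tight replicates won't distinguish those possibilities.

Next time, collect filters at setup and at the end, particularly from the controls, and test for methanogen mcrA and 16S rRNA genes and transcripts. If they're absent and your detection limits are good, you can argue for a minor contribution. If they're expressed and BES lowers the rate, methanogens contribute, though you still lack a fraction.

Add sterile-filtered vials with and without BES to check for chemical production. Don't use June to correct May, because stimulation varies. For now, report each month's net BES effect.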